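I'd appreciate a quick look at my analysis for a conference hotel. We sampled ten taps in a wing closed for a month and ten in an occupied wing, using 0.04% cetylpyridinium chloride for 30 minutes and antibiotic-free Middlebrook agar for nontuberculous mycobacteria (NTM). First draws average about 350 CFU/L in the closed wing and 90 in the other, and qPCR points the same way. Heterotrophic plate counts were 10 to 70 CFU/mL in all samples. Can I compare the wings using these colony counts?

Yes, you can go ahead. Counts from this culture method become misleading when water carries so many other bacteria that those surviving pretreatment outnumber the mycobacteria on the plate. A closed wing raises that possibility, but the warning is a heterotrophic count in the thousands per milliliter. Yours never exceed 70, including at the idle taps. Low use has not produced a heavy background here, and in such water most colonies are usually NTM.

Divide each colony count by the liters plated, using plates with 1–300 colonies. Treat each tap as one replicate, plot all twenty values, and give the median and range for each wing. A Mann–Whitney test is a reasonable comparison, with any nondetects tied at the bottom if your volumes were equal. Keep the conclusion to these two wings, since they may differ in more than occupancy.

Call the values presumptive NTM and do your ordinary colony confirmation. Include the heterotrophic counts, and present qPCR as a separate measurement. Nothing here calls for resampling or a different medium.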